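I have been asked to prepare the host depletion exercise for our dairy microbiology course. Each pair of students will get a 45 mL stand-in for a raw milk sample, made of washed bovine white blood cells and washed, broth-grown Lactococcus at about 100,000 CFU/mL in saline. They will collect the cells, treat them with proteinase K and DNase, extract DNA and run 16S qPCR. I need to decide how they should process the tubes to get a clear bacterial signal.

My first thought is whether anything has to go in ahead of the centrifuge. With raw cow's milk and this depletion, I would add EDTA to the whole sample, because that brings the 16S Ct down by nearly two cycles relative to a quick, small dose after pelleting. Its job there is to bind the calcium that holds casein micelles together.

What is in these tubes, though? They hold washed blood cells, washed bacteria and saline. None of those brings any casein. Timing, dose and contact time are all beside the point when there are no micelles to disperse, so ordinary pelleting is right.

That gives me the following handout.

1. Collect the cells from the 45 mL suspension at 13,000 × g for 20 minutes at 4 °C. Keep about 1 mL of the liquid and resuspend the pellet in it.
2. Transfer to a microtube, spin at 16,000 × g for 1 minute, and leave 100 µL over the pellet.
3. Pipette in 880 µL quarter-strength Ringer's solution and 20 µL of 20 mg/mL proteinase K. Digest at 55 °C and 350 rpm for 30 minutes.
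4. Pellet at 5,000 × g for 5 minutes and throw away the supernatant with its released bovine DNA.
5. Resuspend in 80 µL water, 10 µL 10X DNase buffer containing MgCl2 and 10 µL of 1 U/µL DNase I. Allow 20 minutes at 37 °C and 350 rpm, followed by 10 minutes at 85 °C to stop the enzyme.
6. Treat with lysozyme, mutanolysin and proteinase K, bead-beat, purify the DNA and set up the qPCR.

I will book the refrigerated centrifuge for the start of the session and have the students load their tubes straight into it.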